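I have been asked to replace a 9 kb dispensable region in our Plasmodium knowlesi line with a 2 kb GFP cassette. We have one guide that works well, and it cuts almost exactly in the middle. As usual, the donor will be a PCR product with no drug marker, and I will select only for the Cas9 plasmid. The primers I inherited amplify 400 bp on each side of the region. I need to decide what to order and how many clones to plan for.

Each arm will sit about 4.5 kb from the break. My instinct is to add a second guide, but Plasmodium lacks canonical end joining, so cut parasites generally use the donor or die. That is probably why the edited share of survivors falls only gradually with distance.

What I should change is arm length. This far out, I can expect roughly one edited parasite in seven with 400 bp arms, and about half with 800 bp. I will keep the guide and order primers for arms of at least 800 bp. Fusing them on one at a time with nested primers gives a 3.6 kb donor, comfortably below the practical limit of about 6 kb.

I will allow two to three weeks for recovery, then count the green fraction, p. Screening ln(0.05)/ln(1 − p) clones gives a 95% chance of a positive, which means five if half are green. I will take ten and check both junctions and loss of the region. These expectations rest on one guide at one locus, so my own count decides the final number.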